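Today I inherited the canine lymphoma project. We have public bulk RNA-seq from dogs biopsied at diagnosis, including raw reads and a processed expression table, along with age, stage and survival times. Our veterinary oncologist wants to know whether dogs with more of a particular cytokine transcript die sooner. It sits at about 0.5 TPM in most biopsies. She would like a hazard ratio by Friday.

With so few reads, the pipeline may decide which dogs rank high. Standard quantifications of faint human genes can correlate at only about 0.4 and change survival conclusions. That evidence is thin, so I'll check here. I'll declare the deposited table primary before opening outcomes, requantify with another pipeline, and calculate correlations and the fraction of dogs staying on the same side of the median. Then I'll standardize each version, z = (x − mean)/SD, and fit identical Cox models to the same dogs. She gets both per-SD hazard ratios, their intervals and the agreement figures, labeled processing-sensitive if conclusions differ.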